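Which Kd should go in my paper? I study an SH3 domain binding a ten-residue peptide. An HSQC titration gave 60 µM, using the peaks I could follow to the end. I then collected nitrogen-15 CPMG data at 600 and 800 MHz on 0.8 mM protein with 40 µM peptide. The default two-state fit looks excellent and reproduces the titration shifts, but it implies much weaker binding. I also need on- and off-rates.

Use the titration value, provided the conditions match, and revisit the peaks you could not follow. If they stay faint near saturation, beyond what residual free-bound exchange explains, the complex may be switching between conformations. That raises its R2. A default fit with equal R2 values compensates by shrinking the bound fraction, pB, so Kd rises while the shifts remain correct.

Take pB out of the fit. For total concentrations P and L, set S = P + L + Kd and pB = [S − √(S² − 4PL)]/(2P), which gives about 0.046 for your sample. Refit both fields with the Bloch-McConnell equations, allowing separate free and bound R2 values per residue and field, one global kex, and one |Δω| in ppm per residue. Then koff = (1 − pB)kex and kon = koff/Kd.

Expect χ² to improve only slightly. More telling is whether the shifts still agree and the large bound R2 values belong to your faint peaks. Repeat across your Kd and concentration uncertainties, and publish koff from both models.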